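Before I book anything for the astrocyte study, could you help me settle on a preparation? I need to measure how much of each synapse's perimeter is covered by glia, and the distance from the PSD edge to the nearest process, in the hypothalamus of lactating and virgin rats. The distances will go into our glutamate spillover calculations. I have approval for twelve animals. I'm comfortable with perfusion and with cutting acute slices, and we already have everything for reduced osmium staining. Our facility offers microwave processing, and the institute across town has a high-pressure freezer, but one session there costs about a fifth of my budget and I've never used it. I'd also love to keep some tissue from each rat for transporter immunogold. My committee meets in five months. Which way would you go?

I'd high-pressure freeze acute slices and chemically fix neighbouring slices from each rat. Aldehyde fixation shrinks extracellular space and makes glia appear closer to synapses, distorting both your measurements, and not necessarily equally in the two groups. Microwave processing won't prevent that.

1. Budget for two sessions, about 40% of your funds, with an experienced operator. First confirm that you can slice on site, that your approval covers it, and that they offer freeze substitution.
2. In the first month, practise on spare tissue and ask to add a few test carriers to someone else's session. Check those for ice damage before committing your rats.
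3. Freeze three rats per group per session by the end of month two, matching lactation day and keeping dams with their pups. Arrange timed pregnancies now.
4. Cut 200 µm slices, standardise recovery time and punch out your nucleus. Freeze several punches per rat in ACSF with 20% BSA or dextran, avoiding bubbles and compression.
5. Substitute in acetone at minus 90 °C with 0.1% tannic acid for about a day, then 2% osmium, warm slowly and embed in epoxy.
6. Fix one neighbouring slice in 4% formaldehyde with 0.1% glutaraldehyde for GLT-1 and GLAST immunogold. If the nucleus yields another, fix it with 2.5% glutaraldehyde for a reduced osmium backup.
7. Spend months three and four measuring perhaps 20 to 30 synapses per rat, blind and in serial sections, with the rat as the statistical unit. Sample below the cut surface damage but above any ice damage, at matched depths.

If the test freezing fails or two sessions are unaffordable, perfuse with 4% formaldehyde and 0.5% glutaraldehyde, and divide vibratome sections between immunogold and reduced osmium. That supports a qualified group comparison, but you would need to run the spillover model over a range of distances.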